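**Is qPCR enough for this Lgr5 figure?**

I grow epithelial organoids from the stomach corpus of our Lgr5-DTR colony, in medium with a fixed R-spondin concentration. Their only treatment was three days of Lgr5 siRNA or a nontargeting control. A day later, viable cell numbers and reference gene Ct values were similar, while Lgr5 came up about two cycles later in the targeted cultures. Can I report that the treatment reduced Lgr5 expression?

You used siRNA, so the thing you set out to remove is the transcript itself, and qPCR measures that directly. Go ahead with the standard analysis.

Trouble arises with this strain when Lgr5 RNA stands in for cell number after toxin ablation in the animal. Following three daily doses, chief cell loss raises stromal Rspo3, and survivors apparently express enough extra Lgr5 to erase the expected decline. Those experiments need counts of cells stained for gastric intrinsic factor. Reports of the effect are limited and mixed, so anyone doing ablation should compare both readouts locally. Your cultures have undergone no ablation and have no stroma to respond.

For each culture, subtract the reference Ct from the Lgr5 Ct. Then subtract the matched control's ΔCt to get ΔΔCt, and calculate relative expression as 2^(−ΔΔCt). Assuming primer efficiencies near 100%, a two-cycle shift means about a quarter of the message remains, or roughly 75% knockdown. Run statistics on ΔCt values from independent organoid preparations, and label the figure as relative Lgr5 mRNA.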